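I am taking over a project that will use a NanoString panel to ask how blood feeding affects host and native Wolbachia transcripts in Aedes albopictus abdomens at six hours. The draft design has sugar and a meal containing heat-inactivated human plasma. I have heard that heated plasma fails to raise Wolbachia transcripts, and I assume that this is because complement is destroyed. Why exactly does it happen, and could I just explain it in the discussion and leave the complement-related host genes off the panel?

The essential step is to add an unheated meal made from the very same plasma. Neither a paragraph of discussion nor a trimmed panel can supply that measurement.

I can be firm about what happens. Six hours after unheated human plasma, Wolbachia transcripts stand above the sugar level, and after heated plasma they do not. Hundreds of host genes differ by at least twofold too, mostly with higher expression on the unheated meal.

I was too quick about the reason, though. Heating does destroy complement activity, but that does not show that complement drives these responses. Heat could alter other plasma components, so that females take a different amount or digest it at a different rate. Comparing the two meals will tell me what heating does without separating those explanations. I therefore have no basis for treating the rest of my panel as safe.

At the bench, I will halve one untreated batch and incubate one half for 30 minutes at 56°C. Each feeder gets 500 μL of its plasma with 500 μL of red cells from a single wash. Females from one cohort will receive one of those meals or sugar, and at six hours I will take about four pools of five abdomens per diet.

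The panel needs my host targets, groEL and host references including RP49. I will confirm the key targets by RT-qPCR. Both assays read RNA, so any statement about how many bacteria are present will need DNA qPCR as well.

After normalising, I will estimate the difference between the two meals with confidence intervals, then set each against sugar. Only where an interval rules out a difference of consequence could I rely on the heated meal later, naming it when I do. Each meal can reveal responses that the other does not, so I will keep the full panel, run three groups, report the meals separately and mention complement only as a hypothesis.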